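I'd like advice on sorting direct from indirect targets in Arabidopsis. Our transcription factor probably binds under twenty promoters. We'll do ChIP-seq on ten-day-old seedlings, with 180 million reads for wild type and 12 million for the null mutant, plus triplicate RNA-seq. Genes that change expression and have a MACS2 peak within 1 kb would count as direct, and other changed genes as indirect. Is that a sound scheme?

Best answer: Everything downstream inherits one comparison between datasets of very different size. Tools generally handle that by rescaling, which need not give the same detections as starting with similar amounts of data.

Your wild type is fifteen times deeper than the mutant. For a sparsely binding factor, MACS2 can find about half as many peaks in such a library as in subsets near the control's depth. The evidence is from one factor and the cause is unknown, so for your seedlings this is only a suspicion. If it holds, though, every lost peak at a responsive gene would move a direct target into your indirect column.

Settle it before touching the RNA-seq, without assuming that MACS2's scaling amounts to subsampling. Draw five random 8% subsets of about 14 million reads each, ahead of duplicate removal. Call these and the full library against the mutant at q = 0.05. If the problem applies, the subsets should give more peaks, and the full list should be put aside.

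Since your scheme also needs a complete list, recall the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, using the cross-correlation fragment length for L. Keep peaks that consistently pass an irreproducible discovery rate of 0.01 across pairs. Classify genes once these agree with the default subset calls, trying other subset depths if they don't.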